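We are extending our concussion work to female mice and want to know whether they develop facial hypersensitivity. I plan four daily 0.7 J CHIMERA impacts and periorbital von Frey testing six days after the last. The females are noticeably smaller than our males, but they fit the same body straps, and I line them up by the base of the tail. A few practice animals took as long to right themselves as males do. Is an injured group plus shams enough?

Change how you line them up first. Aligning smaller animals by the tail moves the skull relative to the piston, and a few millimeters can decide the outcome. In males, impacts over bregma lower facial thresholds clearly, whereas impacts about 5 mm forward may barely move them. Righting is slowed at either location, so your practice animals cannot reassure you. You could mistake a positioning error for female resistance.

Align each mouse by head landmarks, using a female cadaver to establish where bregma lies relative to the eyes and ears. Ink the piston and record each contact mark.

The site pattern rests on limited work in males, so pilot female sham, bregma and anterior groups at the same energy. Include bregma-impacted males and their shams as a positive control. In the females, fit threshold = sham mean + site effect, and calculate a confidence interval for bregma minus anterior. Add grimace scoring near day five and trigeminal Egr1 near day seven. Then size the main experiment from the female effect and variability at your chosen site.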